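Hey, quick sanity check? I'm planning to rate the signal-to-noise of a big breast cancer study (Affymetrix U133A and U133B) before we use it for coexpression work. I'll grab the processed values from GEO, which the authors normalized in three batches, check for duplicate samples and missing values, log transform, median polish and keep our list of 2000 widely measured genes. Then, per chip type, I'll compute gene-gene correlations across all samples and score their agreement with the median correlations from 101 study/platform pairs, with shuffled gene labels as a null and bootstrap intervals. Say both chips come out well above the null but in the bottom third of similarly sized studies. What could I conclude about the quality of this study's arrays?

The score measures how closely the processed matrix reproduces consensus coexpression, so it reflects everything done to the data after scanning as well as the arrays themselves. Beating shuffled labels shows that real biological structure is present, but that is a low bar.

The main concern is the three separate normalizations. Methods such as RMA estimate a reference distribution and probe effects from the arrays processed together, so each gene can acquire a different offset in each batch. Median polish across the whole matrix removes overall gene and sample effects but leaves these gene-by-batch offsets. Pooling samples then makes genes with similar offsets correlate and dilutes true correlations. Offsets need only approach a gene's biological spread to matter, roughly a few tenths of a log2 unit for many genes, which is plausible here. Both chips share the batching, so their agreement is not independent confirmation, and bootstrapping simply resamples the same artifact.

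Breast tumors could also depart from a mixed-tissue consensus for biological reasons. That is probably a smaller effect, since they vary widely in common programs such as proliferation and immune infiltration.

The ranking would therefore show that the deposited values, when pooled, agree relatively weakly with the consensus, but it would not establish that the arrays are poor. Separate normalization is likely to be depressing the score. The next step is to renormalize the CEL files together for each chip type, or center each gene within each batch, and rescore. Scoring batches individually against size-matched references is also informative. A recovered score would implicate batch effects, while persistently low within-batch scores would point toward noisy arrays or samples.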